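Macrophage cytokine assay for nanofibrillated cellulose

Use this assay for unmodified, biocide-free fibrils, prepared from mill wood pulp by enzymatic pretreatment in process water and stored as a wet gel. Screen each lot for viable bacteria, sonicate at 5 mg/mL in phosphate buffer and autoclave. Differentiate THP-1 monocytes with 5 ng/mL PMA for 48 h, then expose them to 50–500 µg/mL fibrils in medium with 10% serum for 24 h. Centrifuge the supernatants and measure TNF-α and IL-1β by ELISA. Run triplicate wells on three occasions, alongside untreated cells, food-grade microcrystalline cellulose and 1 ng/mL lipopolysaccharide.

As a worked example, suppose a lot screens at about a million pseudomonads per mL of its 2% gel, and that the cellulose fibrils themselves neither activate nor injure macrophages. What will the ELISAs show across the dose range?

Macrophages respond to bacterial components whether the bacteria are alive or dead. Autoclaving kills pseudomonads but does not reliably destroy their endotoxin, which enters the wells with the fibrils, where serum assists its recognition.

A 2% gel contains 20 mg cellulose per mL, so the doses deliver about 2,500–25,000 bacteria per mL. At roughly 10 fg per cell, that is around 0.025–0.25 ng/mL lipopolysaccharide. Dead cells and endotoxin shed into the process water could add considerably more. Although pseudomonad endotoxin is generally weaker than that of E. coli, these amounts reach the range that differentiated THP-1 cells detect.

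The ELISAs will therefore probably show a dose-dependent rise in TNF-α, with a less certain rise in IL-1β, clearest at the highest doses, despite the fibrils being inert. Clean microcrystalline cellulose should stay near baseline, making the response look specific to nanofibrils. Before attributing it to cellulose, measure endotoxin with a glucan-insensitive assay, repeat with TLR4 blockade, and compare a lot prepared under low-endotoxin conditions.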